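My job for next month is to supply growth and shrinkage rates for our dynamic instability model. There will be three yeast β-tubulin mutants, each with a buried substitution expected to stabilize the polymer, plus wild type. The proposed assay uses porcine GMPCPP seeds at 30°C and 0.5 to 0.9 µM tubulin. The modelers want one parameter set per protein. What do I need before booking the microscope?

Above all, I need to know where each mutant grows. I can't assume that a stabilizing mutation just gives faster growth on the same grid. β-T238A is active, but it nucleates so heavily at wild-type concentrations that it has to be measured at about a third of them. Mine could be unusable on that grid too.

So the first session goes to pure-mutant dilutions, perhaps 0.9, 0.7, 0.5, 0.3, 0.2 and 0.1 µM, with a wild-type chamber to vouch for the seeds.

Wherever a mutant elongates seeds, I'll collect growth and shrinkage across that range. If wild type grows there too, I can compare point for point. Otherwise I'll fit growth rate against concentration for each and compare slopes, which the model needs anyway.

What if one never grows? Pure α-V410A seems to be like that from about 0.1 to 1.5 µM, though the evidence is slim. Mixed 1:1 with wild type, it does grow, with around twice the wild-type slope. I can't count on the same rescue for my β mutants, but it is where I'd start.

I'd run the mixture and pure wild type at totals of 0.5, 0.7 and 0.9 µM. The wild-type share should then be too dilute to grow by itself. Since its floor of about 0.5 µM is only a rule of thumb, I'll also run wild type at 0.25, 0.35 and 0.45 µM. Growth in the mixture with none in the corresponding control means it is working.

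Those rates would describe two proteins together, and entering them as pure-mutant parameters would mislead the model. I'll book the dilutions first, deliver pure rates wherever I can, and list anything from a mixture in its own row marked 1:1.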